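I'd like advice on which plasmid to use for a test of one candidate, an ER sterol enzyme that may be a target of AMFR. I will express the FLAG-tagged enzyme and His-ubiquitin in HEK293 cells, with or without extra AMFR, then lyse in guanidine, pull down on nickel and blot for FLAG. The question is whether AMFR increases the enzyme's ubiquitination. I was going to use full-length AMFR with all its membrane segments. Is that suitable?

A labeling signal depends on the enzyme that carries out the transfer, and in your assay that is AMFR's own RING working with its normal ubiquitin E2. Full-length AMFR is therefore the right choice.

Construct length becomes a concern when AMFR is fused to UBE2M to mark its partners with NEDD8. In that setting, the version lacking only the RING labels poorly, while short cytosolic CUE-containing fusions work, so you would compare long and short designs before screening. Your experiment involves no such fusion. A CUE fragment would also lack the RING whose activity you want to measure.

Transfect matched cultures with intact AMFR or empty vector, keeping the candidate and His-ubiquitin plasmids constant. Check the inputs for AMFR and the candidate, then compare the FLAG ladders in the nickel eluates. Denaturing lysis strips away associated proteins, so the ladder reports ubiquitin attached to the enzyme itself. A stronger ladder relative to input supports AMFR-promoted ubiquitination. Go ahead with the full-length plasmid.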